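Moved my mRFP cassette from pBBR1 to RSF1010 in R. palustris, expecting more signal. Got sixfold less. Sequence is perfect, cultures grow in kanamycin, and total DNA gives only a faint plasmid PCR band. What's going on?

My best bet is that much of your population has lost the plasmid, and I'd swap the marker to gentamicin. In R. palustris CGA009, kanamycin can maintain pBBR1 with mRFP yet leave RSF1010 at less than one copy per chromosome. Growth doesn't prove carriage, and loss would explain both the weak signal and the faint band. These are the causes I'd consider, in order.

1. Plasmid-free cells are surviving selection, possibly because kanamycin kills this organism slowly and incompletely. Use gentamicin at 300 µg/mL, and check that it stops wild type in your medium and leaves no survivors after ten days on drug-free plates. Change the marker before going above 300 µg/mL kanamycin, which slows growth and may not help. Start each experiment from a fresh, PCR-positive colony and keep passages few.

2. The plasmid is present in every cell, but at low copy number. This depends on the strain, marker and cargo, though under gentamicin RSF1010 can exceed pBBR1. If it stays low after the swap, you would need a stronger promoter or ribosome binding site, or the old backbone.

3. The cassette has lost some help from its old context. In pBBR1MCS vectors, the lac promoter or the marker's promoter can read into the insert and inflate expression. Check the orientation in your old construct, and if it lines up, test it with an upstream terminator. This wouldn't explain the faint band, though endpoint PCR is only a rough guide.

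The quickest way to separate these is to look at both strains and wild type by fluorescence microscopy or flow cytometry. A few bright cells among dark ones suggest loss, while uniformly dim cells suggest copy number or context. Aerate the samples equally first, since mRFP needs oxygen to mature.

To confirm, plate dilutions without antibiotic and test about twenty colonies by PCR, including a chromosomal primer pair as a control. Also run qPCR for mRFP against a single-copy chromosomal gene such as dxs in both strains, and again after the swap. A ratio below one indicates poor maintenance. Above that, a roughly sixfold difference points to dosage, whereas similar values point to context.

If you simply need more signal, go back to pBBR1 and strengthen the expression there. For long runs without dependable selection, integrate the cassette, accepting less signal for stability.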